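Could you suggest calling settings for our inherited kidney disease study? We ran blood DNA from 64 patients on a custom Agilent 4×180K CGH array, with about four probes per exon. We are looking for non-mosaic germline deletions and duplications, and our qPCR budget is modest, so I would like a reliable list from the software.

People usually raise the ADM-2 threshold to 8, but that can halve the true calls, because short real variants barely clear 6 while long, shallow artifacts score higher. Stay at 6, accepting two or more probes with an absolute mean log2 ratio above 0.3. Then require a third of the probes (two in three-probe calls) to reach +0.5 or −0.8, near the full single-copy shift. Inspect every profile, including uncalled exons, before qPCR. These cutoffs are provisional, so test them on small known variants.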